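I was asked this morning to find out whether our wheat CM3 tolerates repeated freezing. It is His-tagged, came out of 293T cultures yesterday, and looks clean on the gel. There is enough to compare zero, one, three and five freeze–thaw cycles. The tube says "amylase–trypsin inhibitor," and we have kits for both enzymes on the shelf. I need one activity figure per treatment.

I need an enzyme that the unfrozen protein actually slows. Recombinant CM3 may leave both amylase and trypsin untouched, so those kits could make every tube look dead. For CM3 from this host, α-glucosidase is my best lead, though it is hardly established. Before freezing anything, I'll remove the imidazole and titrate CM3 against the yeast enzyme, following p-nitrophenyl-α-D-glucopyranoside cleavage at 405 nm. Acarbose should inhibit, and a mock purification should not. If CM3 gives a dose response, I'll report 100 × IC50(unfrozen) / IC50(cycled).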